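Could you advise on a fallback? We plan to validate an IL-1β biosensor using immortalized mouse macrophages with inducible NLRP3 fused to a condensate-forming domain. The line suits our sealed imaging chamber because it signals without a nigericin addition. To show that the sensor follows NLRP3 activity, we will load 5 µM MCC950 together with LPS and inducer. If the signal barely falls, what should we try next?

Your convenient line owes its activity to engineered aggregation, and that can change its pharmacology. Some inhibitors work by keeping a protein folded shut. If a scaffold pushes it towards an open arrangement, they can lose their effect without any change in the binding site's sequence.

MCC950 acts this way on the NACHT domain, and your condensate probably supplies the push. The cells would go on releasing IL-1β, and you might reject a sensor that was reporting it faithfully.

Trigger-free, clustered NLRP3 can be insensitive to MCC950 across 0.1–10 µM, and giving the drug before expression doesn't help. Nor does this show that the tag has bypassed NACHT, since the condensate fusion still needs ATP binding and yields to other NLRP3 inhibitors.

I would change mechanism next. Titrate the covalent inhibitor oridonin at 0.5–2.5 µM and CY-09, which reportedly targets the ATP site, at 1.5–6 µM. Add them 30 minutes before LPS and inducer, then seal the chamber. At about 11 hours, compare the sensor with an ELISA, each as a percentage of vehicle. Check your MCC950 on R258W cells, which also need no trigger but remain sensitive. Base the validation on doses that suppress your fusion without affecting a trimerized pyrin domain control.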